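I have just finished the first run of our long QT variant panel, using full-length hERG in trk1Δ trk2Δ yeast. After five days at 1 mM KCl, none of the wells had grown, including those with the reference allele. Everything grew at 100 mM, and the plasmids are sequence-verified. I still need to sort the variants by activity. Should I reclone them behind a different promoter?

Functional hERG lowers this yeast's potassium requirement only modestly, so it typically rescues at 5–10 mM KCl and fails at 1 mM. Your flat wells therefore say nothing about activity. Raise the potassium before recloning.

Run reference hERG and empty vector at 1, 2, 5, 7.5, 10, 15, 20 and 30 mM in your assay medium. Repeat the panel just below where vector starts growing, at the concentration that best separates their growth rates. About 7.5 mM is a reasonable guess, but other labs' experience is mixed, so verify it first.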